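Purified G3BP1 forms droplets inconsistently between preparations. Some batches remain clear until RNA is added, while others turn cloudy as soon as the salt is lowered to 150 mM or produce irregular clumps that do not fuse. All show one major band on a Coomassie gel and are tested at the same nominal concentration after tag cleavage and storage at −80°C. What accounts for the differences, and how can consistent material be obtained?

Variable RNA carryover is likeliest, since RNA drives G3BP1 condensation and is invisible with Coomassie. Batches that stay clear until RNA is added are probably the clean ones. Clumps suggest aggregation.

1. Compare A260/A280. Clean protein reads about 0.6, while above 0.7 suggests nucleic acid, which also inflates A280 concentrations.
2. Treat lysate with Benzonase, wash the affinity resin with 1 M NaCl and add a heparin column. Avoid RNase A, as carryover destroys added RNA.
3. Confirm complete cleavage, then gel filter in 300 to 400 mM NaCl with 1 mM DTT, keeping the dimer peak.
4. Flash-freeze single-use aliquots. After thawing, spin at 20,000 g for 10 minutes and remeasure concentration.

Test each batch against one RNA stock. If clumps persist, compare unfrozen protein.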